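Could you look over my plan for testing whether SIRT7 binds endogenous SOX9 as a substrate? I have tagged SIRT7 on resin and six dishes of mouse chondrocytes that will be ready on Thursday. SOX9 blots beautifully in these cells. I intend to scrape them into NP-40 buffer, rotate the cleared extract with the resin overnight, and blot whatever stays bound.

On Wednesday, put three dishes into 10 mM nicotinamide for 24 hours and give the other three vehicle. This lets acylated protein accumulate while the cells are alive. Otherwise, their sirtuins may leave SOX9 deacylated, and enzymes often hold product more weakly than substrate. Your beautiful blot cannot reveal that, and inhibitor in the buffer cannot reverse it.

Check viability on Thursday, then incubate each extract with SIRT7 and tag-only resin, omitting NAD⁺. Judge recovery against each extract's own input. The approach has little precedent, so this comparison tells you whether it helps SOX9.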